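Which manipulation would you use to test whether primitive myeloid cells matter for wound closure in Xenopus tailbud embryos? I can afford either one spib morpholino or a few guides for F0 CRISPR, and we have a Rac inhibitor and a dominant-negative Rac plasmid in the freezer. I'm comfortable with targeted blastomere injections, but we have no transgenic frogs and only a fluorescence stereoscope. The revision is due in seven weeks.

I would use the spib morpholino, choosing the published one for your species. It has an established effect on primitive myeloid development, which matters with seven weeks, whereas mosaic F0 editing may leave enough cells to hide a requirement.

Inject both dorsal blastomeres vegetally at the four-cell stage, since the anterior blood island derives from that side, and include fluorescent dextran. Titrate around the published dose, typically 10 to 40 ng total in laevis and much less in tropicalis. Confirm depletion by mpo in situ hybridization, then wound unlabeled flank skin to limit direct epidermal effects.

Photograph standardized wounds immediately and at intervals until controls close, using about twenty embryos per group from three clutches. Include a control morpholino if you can borrow one, and a rescue with morpholino-resistant spib mRNA. Fix embryos individually afterward so you can relate closure to remaining myeloid cells. Embryonic wounds can close without these cells, so a convincing negative result needs that check.

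CRISPR is better if the reviewers specifically distrust morpholinos, in which case inject two or three guides at the one-cell stage and verify editing. Skip the Rac inhibitor, which also acts on the closing epidermis, and the plasmid, which lacks myeloid specificity. While the order ships, try excising the anterior ventral blood island at neurula stages, with sham controls, as a free independent test.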